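A fly biologist who sees brightly stained neurons naturally assumes that the antibody works throughout the specimen. Yet in fixed larvae, the protein Basigin shows in neurons and goes undetected in skin, where applying antibody before fixation reveals it. Fixation may hide the site, though nobody knows. The general point is that a target reachable in one setting may be unreachable in another.

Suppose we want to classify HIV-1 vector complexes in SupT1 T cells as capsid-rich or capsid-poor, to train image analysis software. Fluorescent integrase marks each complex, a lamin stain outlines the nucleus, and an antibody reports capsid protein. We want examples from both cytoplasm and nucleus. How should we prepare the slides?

Our cytoplasmic particles correspond to those neurons: they stain readily and reassure us. Nuclear ones correspond to the skin, although here we know of a covering, the host protein CPSF6. We would teach the software to call coated capsids capsid-poor.

The fly can't supply our remedy. SupT1 cells, like activated primary CD4+ T cells, need PF74 to displace CPSF6 and also methanol extraction. Either will do in HeLa-derived cells, so validate every cell type separately. Begin with 15 µM PF74 for two hours, fix with formaldehyde, then give ten minutes in ice-cold methanol. Find the briefest pulse that works, and count nuclear spots against a DMSO control, because some labs see them disappear. PF74 can open capsids and move them out of nuclear speckles, so take any training images for location, integrity or DNA exposure without it.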